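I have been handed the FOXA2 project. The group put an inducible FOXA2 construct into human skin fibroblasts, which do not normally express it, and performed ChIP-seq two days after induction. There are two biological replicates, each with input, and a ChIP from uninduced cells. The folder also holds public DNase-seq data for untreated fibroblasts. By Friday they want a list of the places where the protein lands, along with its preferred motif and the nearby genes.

FOXA2 is a pioneer factor, and these cells are meeting it for the first time. It can engage DNA wrapped in nucleosomes, so I expect some real sites in chromatin that was closed before induction.

That settles what I do with the DNase file. For a factor that needs open DNA, I would keep only peaks overlapping accessible regions, because the others tend to be distal calls that fail qPCR despite a good false discovery rate. That reasoning depends on closed chromatin being an implausible place to find the protein. For FOXA2 it is entirely plausible, and a map of untreated cells cannot show what has opened since. Filtering would remove sites the group wants to find, so I will run the ordinary analysis.

1. I will align the reads, handle duplicates, and check library complexity and enrichment in each replicate.

2. I will call peaks against the matching input at a 1% false discovery rate and remove blacklisted regions.

3. I will keep peaks supported by both replicates and set aside any that are similarly enriched in uninduced cells, where there should be no FOXA2 to precipitate.

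4. I will search about 250 bp around each summit for motifs, treating promoter and distal sites separately. A forkhead motif concentrated near the summits would support direct binding.

5. I will list nearby genes as candidate targets, since binding alone does not establish regulation.

6. I will ask for qPCR on about a dozen randomly chosen sites in two fresh ChIPs. Each input-normalized signal will be divided by the mean of two negative control regions, with twofold or more counting as bound.

Prior accessibility can go in the table as a descriptive column. Friday's list will contain every reproducible, induction-dependent peak, whether or not its site started out open.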